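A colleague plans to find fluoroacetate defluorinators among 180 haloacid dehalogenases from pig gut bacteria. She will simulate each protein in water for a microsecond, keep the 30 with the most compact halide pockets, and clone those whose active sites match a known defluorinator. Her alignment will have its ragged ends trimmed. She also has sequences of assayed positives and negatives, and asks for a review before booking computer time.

The pocket filter risks losing active enzymes, because compactness in these simulations does not distinguish defluorinators. Choosing by clade would not rescue it.

Matching active sites is also insufficient. In one gut homolog pair, transplanting the defluorinator's active site gives its inactive partner only dechlorination, while transferring the last 41 residues as well adds weak defluorination. The tail could work through mobility near the entrance, through better folding, or through faster turnover generally, with no clear favourite among these. She should leave the alignment ends on.

I recommend training a random forest on her complete assayed sequences and comparing it with nearest-homolog ranking. Whole clusters should be held out, with mutants assigned to their parent's cluster. She should then assay roughly twelve diverse candidates from both ends of the ranking, alongside positive and negative controls. A parallel chloroacetate assay will show which fluoride-negative proteins are working dehalogenases.

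If the forest outperforms the baseline and enriches for hits, she should clone its choices first. Otherwise she should use the baseline if it predicts well, or spread her 30 picks across sequence diversity.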